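Does a normal-looking sample prove that its tag is harmless? Fission yeast with fluorescent tags on the motors that organise chromosome separation grow well and make spores. Nevertheless, their spindles can go wrong in the first meiotic division, which possibly has less motor activity to spare.

A tagged light-driven pump can also mislead. Fluorescence at the surface of a frog egg cell does not show that the pump works, and a tag directly on its end can abolish its current. In each case, a reassuring observation leaves the function of interest untested.

Users of our luminometers may face the following version.

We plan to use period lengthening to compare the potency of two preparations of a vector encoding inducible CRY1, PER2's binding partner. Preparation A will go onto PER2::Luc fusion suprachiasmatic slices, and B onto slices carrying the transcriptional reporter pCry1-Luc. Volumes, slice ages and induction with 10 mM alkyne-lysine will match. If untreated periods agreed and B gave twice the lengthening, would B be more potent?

One of these two detectors has a tagged working part. Luciferase rides on PER2 as the fluorescent proteins do on motor and pump, and a normal untreated period, like normal yeast growth, does not test the response to a new demand. Preparation A could be discarded for a weakness that belongs to its slices.

We would draw no conclusion about potency. Given the same CRY1 induction, pCry1-Luc slices lengthen up to roughly twice as much as PER2::Luc slices. The fusion may affect PER2–CRY1 interaction, though other line differences have not been excluded. Lowering the dose will not help, since 1 mM adds nearly an hour in pCry1-Luc and almost nothing in the fusion line. Instead, randomise slices from one line between preparations. If you choose pCry1-Luc, test vehicle, 1, 5 and 10 mM, with about 25% extra slices at the top dose to cover lost rhythms.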